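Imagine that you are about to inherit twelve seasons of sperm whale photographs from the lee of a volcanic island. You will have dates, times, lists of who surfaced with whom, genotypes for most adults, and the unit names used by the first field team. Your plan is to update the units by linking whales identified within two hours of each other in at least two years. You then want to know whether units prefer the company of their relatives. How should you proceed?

Start with that rule, but treat its units as provisional and keep the old names. The rule never counts time apart, and its links never lapse. Two merging units can qualify as one years before they become nearly inseparable, and one unit can contain two matrilines often seen separately. These patterns are known from one declining Eastern Caribbean population. How common they are is unsettled, so check your own whales.

Take each unit in each well-observed year, since divisions can weaken. Count two whales as associated on days when they share a surface cluster. Calculate the half-weight index, 2x/(a+b), where x is days together, and a and b are the days each was identified. Divide the network by eigenvector modularity. Modularity above about 0.3 suggests subdivision, and assignments with absolute eigenvector values below 0.1 are uncertain. This screen is workable, though screening every unit has not been shown to improve the final list.

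Now comes the check that decides things. Take your subsets from the old names or a different year, so that chance groupings cannot confirm themselves. For each year, compare how often pairs are identified on the same day between subsets and within them, excluding mother–calf pairs. Much lower rates between subsets reveal a gap. They cannot tell you whether the whales truly separate or form one widely spread, partly photographed unit. With too few sightings, report cohesion as unknown.

If originally distinct units move steadily towards constant company, you can keep both labels and date the merger. If the gap persists or fluctuates, first try one unit with labelled subsets. There is no established cutoff between these patterns, so try your kinship tests both pooled and split.

Finally, one closely related, merging pair can supply most of a weak trend between kinship and association. So keep the rule's units wherever there is no gap, and whenever you keep merging units separate, repeat the between-unit test without that pair.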